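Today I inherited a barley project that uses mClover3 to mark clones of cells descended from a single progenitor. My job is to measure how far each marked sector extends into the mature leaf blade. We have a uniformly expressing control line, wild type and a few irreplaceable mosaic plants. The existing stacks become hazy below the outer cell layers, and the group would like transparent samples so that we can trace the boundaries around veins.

I should start with scraped leaves and a three-hour vacuum fixation, and try them on the uniform line before touching a mosaic. In rice blades, mClover3 needs both measures to stay visible in ClearSee. A quick fix could leave me with transparent tissue in which marked cells look unmarked, shrinking my sectors. Poor entry of fixative may be the reason, though that is unproven.

I cannot borrow a schedule from another reporter. In rice, 1.5 hours is enough for mTurquoise2, mKOκ and tdTomato, yet mNeonGreen, despite also being green, is not adequately saved by scraping or overnight fixation. All of this is qualitative, and barley needs its own test.

1. I will divide a positive leaf into portions for live, freshly fixed and cleared imaging, and do the same with wild type.
2. Keeping the tissue wet, I will pass a sharp razor over the adaxial face two or three times. The live portion, about 4 cm long, goes into phosphate-buffered saline (PBS) for immediate imaging, scraped side towards the lens.
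3. I will cut the rest into 5 mm lengths in 4% formaldehyde, newly made from paraformaldehyde, with 0.1% Silwet L-77.
4. These stay under vacuum at room temperature for three hours, even if they sink. I will release and restore it five times to begin, then every 15 minutes.
5. After two PBS washes of one minute each, I will image the freshly fixed portion.
6. The remainder will rock gently at room temperature in ClearSee, which is 10% xylitol, 15% sodium deoxycholate and 25% urea, all w/v. I will renew it every one to three days, budgeting up to four weeks.
7. I will excite at 506 nm and collect 513–523 nm, matching settings and depth throughout.

Wild type tells me only the background. If shallow cells are bright alive but faint once cleared, I must rework the preparation. I also need to see that the razor spares the layers I want to trace.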